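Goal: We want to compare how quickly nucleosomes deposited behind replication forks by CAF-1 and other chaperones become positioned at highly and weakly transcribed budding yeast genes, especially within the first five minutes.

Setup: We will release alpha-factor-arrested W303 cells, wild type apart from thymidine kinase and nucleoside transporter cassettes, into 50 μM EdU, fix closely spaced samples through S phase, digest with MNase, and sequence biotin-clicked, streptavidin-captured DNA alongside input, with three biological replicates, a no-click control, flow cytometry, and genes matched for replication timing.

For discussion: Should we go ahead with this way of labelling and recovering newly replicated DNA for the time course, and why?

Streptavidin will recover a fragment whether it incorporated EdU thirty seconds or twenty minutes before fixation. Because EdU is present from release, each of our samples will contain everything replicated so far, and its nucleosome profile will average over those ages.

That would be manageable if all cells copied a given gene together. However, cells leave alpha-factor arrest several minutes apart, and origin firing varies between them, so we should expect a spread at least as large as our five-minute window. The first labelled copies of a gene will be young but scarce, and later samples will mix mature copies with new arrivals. Scarcity is what affinity capture deals with, so the early samples can carry the comparison while later ones show the mature pattern. We can also date them without assuming perfect synchrony, since the spread of captured reads from isolated early origins, divided by fork speed, gives their approximate age.

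The remaining question is whether these cells will replicate normally enough with EdU in their DNA. Had we deleted a CAF-1 subunit to separate the chaperones' contributions, the label and the assembly defect together might cause stress that we would mistake for slow maturation. Here every chaperone is present, and we are comparing two classes of genes within the same otherwise wild type cells during a single S phase. Flow cytometry is already included to reveal any substantial delay.

We should therefore go ahead with release into 50 μM EdU, followed by biotin clicking and streptavidin recovery. It gives us access to chromatin only a few minutes old, where a difference between highly and weakly transcribed genes should be easiest to see.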